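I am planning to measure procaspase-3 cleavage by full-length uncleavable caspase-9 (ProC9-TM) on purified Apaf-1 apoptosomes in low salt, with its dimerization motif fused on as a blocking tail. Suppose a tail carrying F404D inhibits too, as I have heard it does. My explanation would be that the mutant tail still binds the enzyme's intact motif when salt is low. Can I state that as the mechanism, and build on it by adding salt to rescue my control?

You can state the inhibition as fact, but the mechanism only as likely. F404D in the native motif disrupts self-association, yet an F404D tail turns ProC9-TM off completely on apoptosomes, both with purified components in low salt and in activated lysates. The right control follows from what the assay reports.

First, cleavage reports activity and does not reveal where a tail binds. Residual binding to the intact motif would remove the signal, but so would a separate charge effect of the new aspartate.

Second, salt has not been shown to be the switch. The mutant tail spares cleaved caspase-9 even in low salt. It also spares prodomain-less uncleavable caspase-9 in 1 M ammonium citrate, but that setting changes the protein form and the means of activation as well. Adding salt is therefore no dependable rescue.

Third, your control has to separate the effect of the motif's sequence from the effect of carrying a tail. It should keep the linker, length and composition, and change only residue order. That describes a scramble, which also introduces no new charged residue. With 100 nM ProC9-TM on purified apoptosomes, a scrambled tail leaves procaspase-3 cleavage at the unfused level.

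This reasoning gives the procedure.

1. Shuffle the five native residues.
2. Fuse them to the C terminus through the same flexible six-residue glycine-serine linker as the native tail.
3. Assay unfused, native-tail and scrambled-tail ProC9-TM side by side at 100 nM, with your own apoptosomes and buffer.
4. Confirm that the native tail inhibits and the scramble matches unfused enzyme.
5. Repeat the comparison whenever the protein form, activator or buffer changes.

Write that the mutant tail inhibits, possibly by binding the intact motif. Keep your buffer as it is, and rest the claim of sequence dependence on the scramble.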